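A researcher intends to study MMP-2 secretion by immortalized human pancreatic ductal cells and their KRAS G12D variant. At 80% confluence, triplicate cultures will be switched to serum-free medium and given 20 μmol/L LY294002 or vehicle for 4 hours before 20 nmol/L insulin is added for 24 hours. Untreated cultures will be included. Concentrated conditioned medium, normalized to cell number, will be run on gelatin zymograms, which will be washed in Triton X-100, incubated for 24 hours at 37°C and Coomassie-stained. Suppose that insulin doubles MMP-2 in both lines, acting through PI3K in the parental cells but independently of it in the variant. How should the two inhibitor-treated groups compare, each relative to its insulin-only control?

With LY294002, parental MMP-2 should fall to about half of its insulin-only control, returning to roughly the untreated level. The variant should stay near 100% of its insulin-only control, still about twice baseline.

Blocking PI3K removes the insulin-driven increase in parental cells, assuming basal secretion is unaffected, whereas the variant's route bypasses the block. LY294002 does have other targets at 20 μmol/L, but both lines receive the same dose, so general suppression of MMP-2 would also weaken the variant's band. Direct inhibition of the enzyme would not persist through electrophoresis and washing, and normalization accounts for differences in cell number. Off-target effects are therefore unlikely to alter the predicted contrast.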